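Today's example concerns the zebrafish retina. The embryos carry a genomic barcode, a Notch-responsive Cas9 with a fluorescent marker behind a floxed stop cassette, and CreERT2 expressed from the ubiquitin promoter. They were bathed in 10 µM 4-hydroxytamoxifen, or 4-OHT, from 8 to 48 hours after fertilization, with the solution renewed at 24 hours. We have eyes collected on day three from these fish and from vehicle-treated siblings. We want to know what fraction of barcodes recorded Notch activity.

A barcode can record a signal only after Cre has unlocked Cas9 in that cell or its ancestor, and that requires CreERT2 and its drug to be present together. So ask how long the two overlapped.

When CreERT2 comes from a heat-shock promoter, the overlap after each shock is probably brief. A few widely separated shocks can leave most barcodes unedited, and the remedy is an early shock followed by sixteen short thermocycler pulses in 4-OHT. Our fish, however, use the ubiquitin promoter. They make CreERT2 continuously, and they sat in drug for forty hours. There is no short burst of expression to repeat. The ordinary bath was the right induction, and we can analyze the eyes we have.

First, extract DNA, keeping each fish separate so that animals serve as your replicates.

Second, amplify the barcode and look for shifted bands on a gel. Use a cleanup that retains short products, because Cas9 can delete several target sites at once.

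Third, sequence the products and align them to the intact barcode. For each fish, divide edited barcodes by all mapped barcodes, and state separately what fraction could not be mapped.

Fourth, do the same for the vehicle siblings. They should be essentially unedited, and any editing there tells you how leaky the system is.

Fifth, test specificity in another clutch by inhibiting Notch throughout induction and until collection. A brief early block can miss the effect, since Cas9 may be expressed once the inhibitor is gone. Watch the fluorescent marker in uninhibited siblings to estimate how long recording lasts.

Finally, report the mean edited fraction and its spread among fish. Identical edits can arise independently, so do not assume that matching barcodes are clones. For our question, edited versus unedited is all we need.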